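Dear colleague,

Tools seldom reach every cell that we intend, and the cells they miss make real effects look small.

Neuroscientists see this when they use Htr3A-Cre to remove an NMDA receptor gene from interneurons. Many labelled cells keep working receptors, however long one waits, and including them weakens the apparent consequence of deletion. The reason is unknown.

People who transfect three or four plasmids at once see it too. For equally obscure reasons, a cell expressing one often lacks another, so selecting by a single marker understates what fully equipped cells produce. Both need to verify membership in individual cells. That brings me to your project.

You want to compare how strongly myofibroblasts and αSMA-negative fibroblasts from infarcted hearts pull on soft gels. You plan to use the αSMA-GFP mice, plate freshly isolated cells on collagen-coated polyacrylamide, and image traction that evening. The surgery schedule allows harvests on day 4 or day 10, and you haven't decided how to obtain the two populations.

Any indirect label can leave true members outside its group, where they narrow the difference. If you separate by GFP, dark myofibroblasts could be your equivalent of the neurons that keep their receptors: controls that retain the very function they should lack. You would underrate the extra force that myofibroblasts exert.

On day 4 that mixing is severe. Around 80% of αSMA-positive cells have no GFP, although nearly 90% of green ones are genuine. The reporter probably just trails the protein, and here, unlike with the receptor, waiting helps. Both measures are better than 90% on day 10.

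Sorting on intracellular αSMA would kill your cells, so take day 10, accepting that they come from an older scar. First co-stain a pilot, aiming for under 10% αSMA-positive cells in the dark gate, then sort live on GFP. If you also use day 4, describe it only as reporter-positive cells against a mixed population.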